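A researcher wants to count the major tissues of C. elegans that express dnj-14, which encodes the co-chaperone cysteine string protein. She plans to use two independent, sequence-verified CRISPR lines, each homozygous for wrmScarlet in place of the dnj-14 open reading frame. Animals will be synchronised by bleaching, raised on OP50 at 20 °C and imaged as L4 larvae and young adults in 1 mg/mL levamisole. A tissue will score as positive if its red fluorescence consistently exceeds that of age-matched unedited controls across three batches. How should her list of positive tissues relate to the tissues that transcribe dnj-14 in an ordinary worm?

Let's start with the edit, since it makes our reporter animals dnj-14 nulls. Could that change where the gene is switched on? We would need either strong feedback from the missing protein or an essential tissue enhancer inside the deleted sequence. DNJ-14 is a membrane-associated co-chaperone with no obvious role in selecting where its own promoter fires, and the mutant's neurodegeneration comes mainly with age, so the tissues are present when we look. Losing introns could alter brightness, but the flanking regulatory DNA remains, and gaining or losing a whole major tissue is unlikely. Both lines would share any such effect, so their agreement doesn't test it.

Next we follow the handling. Bleach stresses embryos, and hatching without food starves the larvae, which could induce a chaperone reporter. But we then feed them for roughly two days, during which growth greatly dilutes any early wrmScarlet. OP50 is the ordinary diet and supplies no red label. Levamisole contracts muscle, but minutes of exposure are too short to make and mature much new fluorescent protein.

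Finally, we have background, especially from gut granules. It would have to rival the reporter to hide a tissue, and it shouldn't create a positive because our age-matched controls have it too. Free wrmScarlet fills the cytoplasm, which helps us distinguish it from granules.

So we should expect her list to match the major tissues that normally transcribe dnj-14 at these stages, with the usual limit that very weak expression may go undetected. Her plan is sound for that count.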